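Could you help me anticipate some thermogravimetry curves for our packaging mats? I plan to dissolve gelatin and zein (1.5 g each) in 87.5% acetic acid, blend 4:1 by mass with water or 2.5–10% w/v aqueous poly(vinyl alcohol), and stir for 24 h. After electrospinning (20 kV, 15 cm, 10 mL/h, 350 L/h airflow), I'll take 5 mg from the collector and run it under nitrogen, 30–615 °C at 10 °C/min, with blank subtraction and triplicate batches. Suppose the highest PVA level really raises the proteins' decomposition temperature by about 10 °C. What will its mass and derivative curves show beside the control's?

You should see two similarly shaped mass curves, with the main drop and its derivative peak roughly 10 °C further right for the highest PVA level. If the control peaks near 320 °C, for example, the blend will peak near 330 °C.

As rough guides, both mats will lose 5–10% of their mass below 150 °C, giving a small, broad derivative peak. Most of the loss will come between 250 and 450 °C as the proteins decompose, followed by a slow decline to around 15–25% char. Through the steep part, the blend will retain a few percentage points more of its dry mass at a given temperature. PVA's own main loss overlaps that of the proteins, so a separate peak is unlikely, although its second stage may add a faint shoulder around 420–450 °C.

The mats could hold different amounts of water and acetic acid, but these escape readily from thin fibres and will be largely gone by 150–200 °C, over ten minutes before the main peak. A difference would change the first step and offset the following plateau vertically, without appreciably moving the decomposition peak. Normalizing to the mass on that plateau makes the curves easier to compare.

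The shift will be clearest in overlaid derivative curves. Peak temperatures typically repeat within a few degrees, so your triplicates should resolve 10 °C.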